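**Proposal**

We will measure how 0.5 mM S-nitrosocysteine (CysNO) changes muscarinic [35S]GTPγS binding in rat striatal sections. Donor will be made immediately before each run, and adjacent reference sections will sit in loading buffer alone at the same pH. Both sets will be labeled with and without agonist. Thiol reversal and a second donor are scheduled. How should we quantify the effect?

**Review**

Everything rests on one reference, so I checked whether it could act on the readout and bias the difference. In migration assays, a supposedly directionless bath of attractant can itself produce outward drift, making true attraction seem smaller.

That problem requires something active in the comparator. With CysNO it arises when stock aged in light and air serves as the control, since this nearly eliminates receptor responses, probably through breakdown products. Your reference sections receive only buffer, so those products are absent.

Use the ordinary calculation. Subtract each set's basal binding from its agonist binding, divide the treated response by the reference response, and multiply by 100.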